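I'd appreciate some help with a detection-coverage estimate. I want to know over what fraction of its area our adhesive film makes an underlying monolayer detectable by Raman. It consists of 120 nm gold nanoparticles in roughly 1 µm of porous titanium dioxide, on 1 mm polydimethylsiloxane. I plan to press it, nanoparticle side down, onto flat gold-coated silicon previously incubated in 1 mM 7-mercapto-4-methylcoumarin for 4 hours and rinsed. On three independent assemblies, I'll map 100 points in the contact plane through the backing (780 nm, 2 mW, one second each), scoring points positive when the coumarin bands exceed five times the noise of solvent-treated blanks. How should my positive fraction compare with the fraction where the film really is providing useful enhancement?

The monolayer already sits on gold, so the first question is whether it could give coumarin bands without any help from your film. Solvent-treated blanks would not reveal that, because they contain no coumarin. However, flat gold provides very little enhancement, and this molecule absorbs in the near ultraviolet, far from resonance at 780 nm. A micron-scale spot holds roughly a few million molecules, whose ordinary Raman scattering at 2 mW for one second, collected through a millimetre of polymer, should be well below your threshold. A rare scratch or rough patch might light up, but hardly often enough to move the fraction.

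The rest of the design supports the same reading. Four hours in 1 mM thiol should give essentially continuous coverage on the scale of the laser spot, and rinsing removes loose material, so negative points will reflect poor contact or weak enhancement. The strong coumarin band near 1600 cm⁻¹ is clear of the main polydimethylsiloxane and titanium dioxide bands, and the blanks account for the film's background. Coupling between the nanoparticles and the underlying gold can strengthen the signal, but that is part of the enhancement the film produces on this surface.

Your positive fraction should therefore closely match the fraction of area giving useful enhancement on gold under these conditions. Expect sampling uncertainty of up to roughly ten percentage points per map (95% interval, for well-spaced points), and report the mean and spread of the three assemblies.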